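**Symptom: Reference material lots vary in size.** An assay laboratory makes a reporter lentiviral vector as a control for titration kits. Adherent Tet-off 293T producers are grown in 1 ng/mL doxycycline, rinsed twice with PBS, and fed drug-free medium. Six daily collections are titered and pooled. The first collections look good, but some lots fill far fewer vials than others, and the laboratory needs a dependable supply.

Drop both PBS rinses. Empty the vessel gently and refill slowly with warm, doxycycline-free complete medium. Throw that medium away after 24 hours, refeed, and begin daily collections at 48 hours. At this dose, the exchanges dilute the drug enough to start production. Rinsing tends to make lots smaller and less consistent, probably by loosening the cells needed for later collections, and good early titers can hide the loss. The gain is not well quantified, so check it by adding up titer × volume over each entire lot.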